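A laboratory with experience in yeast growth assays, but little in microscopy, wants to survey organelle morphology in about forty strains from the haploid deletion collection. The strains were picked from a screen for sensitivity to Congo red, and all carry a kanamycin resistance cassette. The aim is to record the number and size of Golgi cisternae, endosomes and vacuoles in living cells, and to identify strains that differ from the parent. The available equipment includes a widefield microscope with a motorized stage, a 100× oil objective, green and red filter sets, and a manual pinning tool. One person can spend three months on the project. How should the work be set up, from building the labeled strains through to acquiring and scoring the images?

I'd transform the forty strains directly with integrating markers and image them in glass-bottom 96-well plates. At this scale, transformation is quicker than crossing by pinning and selecting haploids.

Make two labeled versions of each strain. One carries Sec7-mNeonGreen for late Golgi cisternae. The other carries Vps8-mNeonGreen for prevacuolar endosomes and Vph1-mScarlet for vacuole membranes. Tag the endogenous loci using nourseothricin, hygromycin or auxotrophic selection. Many cassettes share their promoter and terminator with kanMX and can replace it, so use long gene-specific flanks and check that G418 resistance remains.

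If you also want early cisternae, avoid the usual Anp1, Mnn9 and Vrg4, which help build the cell wall. Some wall mutants may not tolerate tagging them even if they grow normally, and recycling defects can deplete Golgi enzymes, mimicking lost cisternae. Try green-tagged Yol107w, first checking that it colocalizes with Anp1 in the parent. Its tolerance across mutants is uncertain, so transform Sec7 alongside as a control, and compare total and punctate fluorescence before trusting counts.

- In weeks 1 to 3, label the parent and test the whole imaging and analysis routine. Confirm normal growth, and include vps4Δ and vam3Δ as controls for enlarged endosomal compartments and fragmented vacuoles.
- In weeks 4 to 7, transform the mutants, verify tags and deletions by PCR, and freeze two isolates of each. Cell wall mutants may need a gentler heat shock and recovery with 1 M sorbitol.
- In weeks 8 to 10, grow cells in low-fluorescence synthetic medium to an OD600 near 0.5 and settle them on concanavalin A. Load about twelve strains at a time, always including the parent. Take brightfield images and stacks at 0.3 µm steps, starting with 100 to 200 ms exposures. Collect at least 100 cells per strain on each of three days.
- In weeks 11 and 12, finish scoring and retest the hits.

Deconvolve the stacks, outline cells with Cellpose, and measure objects in Fiji or CellProfiler. Normalize counts to cell size, since wall mutants are often large, and exclude dead cells. Cisternae and endosomes are near the resolution limit, so report apparent size and intensity. Score vacuoles blind as having one, two to four, or more lobes.

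Call hits when daily means consistently exceed the parent's day-to-day variation, then confirm by complementation or a fresh deletion. If construction falls behind, skip Vph1 and stain vacuoles with FM4-64.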